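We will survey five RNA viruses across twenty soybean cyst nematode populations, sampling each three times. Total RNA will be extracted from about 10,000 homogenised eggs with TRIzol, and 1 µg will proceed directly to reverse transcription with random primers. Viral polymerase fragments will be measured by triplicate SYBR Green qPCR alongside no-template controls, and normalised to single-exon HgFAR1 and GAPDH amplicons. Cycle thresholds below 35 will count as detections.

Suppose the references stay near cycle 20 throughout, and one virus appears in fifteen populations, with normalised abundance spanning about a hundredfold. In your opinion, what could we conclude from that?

If this result proved wrong despite clean blanks, I would look first at the step from TRIzol straight to reverse transcription. Carried-over genomic DNA would amplify with your single-exon reference primers, and no-template controls cannot reveal it.

The amounts are reassuring, though. As a rough estimate, 1% DNA in your microgram is 10 ng, or about 60,000 copies of a genome of around 150 megabases. A twentieth of that per well would cross threshold near cycle 26, contributing only a percent or two of a signal at cycle 20. Even supplying half the reference signal would require gross contamination and would distort normalisation only twofold. With references steady throughout, the hundredfold spread, nearly seven cycles, must come from the viral assay.

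Could DNA supply that signal too? Ordinary RNA viruses make no DNA intermediate, so you would need an integrated viral fragment matching both primers. Such fragments exist in some genomes, but nothing here suggests one. Reactions without reverse transcriptase on a few extracts, including weak positives, would check both possibilities cheaply.

I would conclude that this virus is widespread, with its RNA detected in fifteen of twenty populations (75%), and that its abundance in pooled eggs really does vary by roughly a hundredfold. The other five populations are below your detection limit rather than proven virus-free. Because the eggs are pooled, the spread could reflect more infected eggs, more virus per egg, or both.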